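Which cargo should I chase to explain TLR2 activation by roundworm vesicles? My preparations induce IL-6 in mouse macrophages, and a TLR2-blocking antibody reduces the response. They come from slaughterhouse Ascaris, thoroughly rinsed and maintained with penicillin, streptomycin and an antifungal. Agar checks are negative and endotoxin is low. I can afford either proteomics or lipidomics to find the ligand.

Before buying either, establish that the ligand belongs to the worm. Mycoplasma can outlast your rinses and drugs, evade both checks and co-purify with vesicles, and its lipoproteins activate TLR2.

Test saved medium by mycoplasma PCR. Then prepare fresh vesicles, supplementing your drugs with ciprofloxacin at 10 µg/mL during washing and 5 µg/mL at every daily medium change. Keep only daily harvests that pass both a mycoplasma assay and plating. Drug effects on vesicles remain uncertain, so run a tested ciprofloxacin-free culture alongside. Pursue the ligand if mycoplasma-negative material still activates TLR2.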